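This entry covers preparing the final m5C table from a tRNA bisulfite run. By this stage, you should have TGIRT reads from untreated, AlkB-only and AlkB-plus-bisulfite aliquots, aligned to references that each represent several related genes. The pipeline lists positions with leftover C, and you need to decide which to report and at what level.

1. Flag positions where expressed members encode a mixture of C and T. Modified uridine, especially probable acp3U at 20, 20a or 20b, can read as C and mimic methylation.
2. Estimate the C-encoding share, f, from AlkB-only reads. Identify members through other positions, because miscalls corrupt the queried base.
3. Measure e, the rate at which U-encoding members read as C without bisulfite. Use this run, since conditions affect it. For inseparable members, inspect U-only clusters for the signature.
4. Compare with untreated RNA. AlkB-resistant mismatches at U suggest acp3U, while AlkB-sensitive mismatches at C suggest m3C.
5. Require retention clearly above (1−f)·e, or retention in independently assigned C-member reads. Uridine can otherwise account for the signal, however reproducible it is.
6. Divide by f only when e is negligible, because division otherwise enlarges the error.
7. Inspect runs of retained C and 5′ signals, which can reflect incomplete conversion and trimming, respectively.
8. Omit mixed sites that fail. Describe acp3U as probable, because confirmation needs an independent method.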